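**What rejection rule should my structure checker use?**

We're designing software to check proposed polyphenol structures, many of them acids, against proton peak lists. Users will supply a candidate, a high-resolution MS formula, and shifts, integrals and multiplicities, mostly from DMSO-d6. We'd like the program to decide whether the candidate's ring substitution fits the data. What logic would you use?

**Best answer**

The obvious rule is to reject any candidate with more aromatic hydrogens than the list contains. That would throw out the correct structure of salvianolic acid O and could favour an over-substituted ring. In DMSO-d6, an aromatic proton and an oxymethine proton of that compound go undetected, then show up as broad singlets on adding D2O. My own view is that they start out too wide to distinguish from the baseline.

Test the list's completeness before scoring any rings. Compute the formula's hydrogens, minus OH and COOH protons, minus the summed C–H integrals. If the result is zero, score normally. If it is positive, ask the user to add a few microlitres of D2O to the same tube, reacquire with matching settings and upload a new list. Make sure your linewidth filter keeps broad peaks, or it will delete the very signals you requested.

I wouldn't assume that other acids recover this way, so recompute the deficit on resubmission. Have the program return "incomplete proton count" and withhold its substitution verdict until the deficit is zero.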